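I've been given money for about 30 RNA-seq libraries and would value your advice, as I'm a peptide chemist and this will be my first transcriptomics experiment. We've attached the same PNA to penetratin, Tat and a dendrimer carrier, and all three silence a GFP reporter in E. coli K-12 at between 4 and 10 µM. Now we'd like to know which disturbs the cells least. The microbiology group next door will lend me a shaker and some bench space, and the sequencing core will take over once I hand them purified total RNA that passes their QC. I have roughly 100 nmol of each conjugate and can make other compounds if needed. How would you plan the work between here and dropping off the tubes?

I'd compare the carriers at equal silencing after a short exposure, using ten conditions in biological triplicate: untreated, PNA alone, the three conjugates, their three scrambled-PNA versions and, for the last two, a second untreated set and sublethal polymyxin B as an envelope stress reference. Scrambled conjugates are better controls than free peptides, which enter cells differently.

First, measure growth and knockdown at the medium and cell density you'll use for sequencing, since potency depends on both. Choose the lowest doses giving similar silencing. A 1 mL culture at 10 µM uses 10 nmol, so reserve 50 nmol per conjugate, including a trial extraction, and run dose pilots in 100 µL, using low-binding plastic.

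Grow independent cultures on three days to an OD600 of about 0.3, split each across all conditions and treat for 15 to 30 minutes. Add two volumes of RNAprotect Bacteria, pellet and freeze. Extract with lysozyme, proteinase K and a column kit, including DNase. I'd avoid hot formamide lysis (RNAsnap), which can shift the rRNA bands after Tat-PNA treatment despite column cleanup, at least in Salmonella. Practise on untreated cells first, then on one culture treated with each intact conjugate, since free peptide can miss this artifact. Have the core check those preps before the main experiment, including that treated and untreated rRNA peaks align.

Typical requirements are 500 ng and a RIN above 7 or 8, but confirm theirs. Request bacterial rRNA depletion, since poly(A) selection won't work, and about 10 million stranded reads each. The gentlest carrier will show the fewest and smallest changes from untreated, especially in envelope stress genes.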